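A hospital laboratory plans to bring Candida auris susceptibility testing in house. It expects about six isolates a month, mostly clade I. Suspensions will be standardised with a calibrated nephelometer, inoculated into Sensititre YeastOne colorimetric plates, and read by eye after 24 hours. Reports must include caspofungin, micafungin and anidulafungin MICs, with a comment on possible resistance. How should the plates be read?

An overly heavy inoculum can raise MICs, but the calibrated suspensions guard against this.

Begin instead with the difference between what is seen and what is reported. The observer sees a product of metabolism, and the report makes a claim about growth. Such a substitution holds only while the two fall together. If a treatment curbs division but leaves the cells active, the signal persists and the treatment's effect is understated.

On this plate the signal is a pink well. With caspofungin, wild-type C. auris often gives paradoxical pink wells at high concentrations, and sometimes, probably through the same effect, a row that is pink from end to end. Because resistant mutants also give such rows, colour alone could steer a clinician away from a useful class of drugs.

The caspofungin instruction therefore needs two branches. Where colour changes, take the first purple or blue well and overlook any pink above it. Where it never changes, view the well bottoms in a magnifying mirror and take the lowest concentration with roughly half the growth of the drug-free control. Report an off-scale MIC only if no well is reduced that far. Validate this off-label reading against reference microdilution and sequenced isolates.

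Do not extend it to micafungin or anidulafungin, for which growth reading misses more resistance. Read both by colour, and refer any isolate above 0.25 mg/L with either drug for FKS1 sequencing, treating that value as a screen.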